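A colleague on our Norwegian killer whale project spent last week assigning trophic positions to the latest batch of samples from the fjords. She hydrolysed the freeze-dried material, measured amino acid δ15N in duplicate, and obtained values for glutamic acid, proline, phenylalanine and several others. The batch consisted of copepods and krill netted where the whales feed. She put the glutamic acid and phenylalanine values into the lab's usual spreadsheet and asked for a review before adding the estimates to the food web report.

Most people would start with the standard glutamic acid–phenylalanine equation, as she did, and here that is the right choice.

The equation causes trouble when the tissue comes from a whale. In cetaceans the gap between those amino acids widens less per trophic step than assumed, and killer whales come out roughly two levels too low. For their skin, one would try TP = 1 + (Pro − Phe − 3.1)/4.5, checking it against known diets first because its success varies among species and laboratories.

Her samples, however, are copepods and krill. Whale metabolism has no bearing on their trophic enrichment, and plankton are among the organisms for which the ordinary calibration is best established. The work should proceed as usual.

1. Inspect the standards and chromatograms, and remove peaks too small to give consistent duplicates.
2. Average the accepted duplicates for each amino acid in each sample.
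3. Calculate trophic position as TP = 1 + (Glu − Phe − 3.4)/7.6. Here 3.4‰ is the offset in algae and 7.6‰ is the increase per feeding step.
4. Propagate the analytical errors of both amino acids together with the uncertainties in both constants.
5. Compare the estimates with the animals' known biology. Grazers should lie near 2, and omnivores somewhat higher. A grazer far from 2 would be a reason to revisit sample sorting, peak integration and calibration.
6. Report the estimates by taxon and haul, stating the constants and uncertainties.

A value near 2 would be absurd for a killer whale, but it is just what a copepod eating algae should give. There is no reason to switch to proline or adjust her numbers upward. Once the routine quality checks are recorded, her estimates can go into the report.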